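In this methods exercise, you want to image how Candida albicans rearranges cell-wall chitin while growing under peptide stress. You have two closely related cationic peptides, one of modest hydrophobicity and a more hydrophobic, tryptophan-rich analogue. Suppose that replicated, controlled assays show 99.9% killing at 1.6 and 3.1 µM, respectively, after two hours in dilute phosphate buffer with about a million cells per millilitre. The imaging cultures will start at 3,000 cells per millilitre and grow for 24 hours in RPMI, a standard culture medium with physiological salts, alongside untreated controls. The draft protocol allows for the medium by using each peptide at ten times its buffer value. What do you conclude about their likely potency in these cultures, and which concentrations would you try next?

The tenfold allowance gives 16 µM for the modestly hydrophobic peptide and 31 µM for the tryptophan-rich analogue. It assumes that both lose the same potency on transfer, although the salts, cell density and exposure time all change.

Physiological salt screens the attraction between a cationic peptide and the cell surface, while calcium and magnesium compete for anionic sites. A peptide relying mainly on charge can therefore lose far more than tenfold. Tryptophan inserts at the membrane interface by interactions much less sensitive to salt, so the analogue should retain more activity. The twofold difference in buffer is only one usual dilution step and offers little guidance.

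The cells also act as a sink. At a million per millilitre, 3.1 µM supplies about two billion molecules per cell, and a strongly binding peptide could be appreciably depleted by walls, membranes and dead cells. The imaging inoculum is roughly 330 times smaller. Any such depletion would largely disappear, probably favouring the stickier analogue, whereas extra peptide per cell does little for one that barely binds in salt.

Several effects could oppose this. Serum would sequester a hydrophobic peptide, but none is specified. Plastic adsorption and aggregation could remove some, though nothing stated suggests enough to cancel its advantage. Proteolysis and regrowth over 24 hours could weaken either peptide, without clearly favouring one.

The likely outcome is therefore a reversed ranking, with the tryptophan-rich analogue more potent in RPMI, perhaps active near or below its buffer value. Confidence is fairly good for the reversal and low for the exact concentrations. The draft risks leaving one culture essentially unstressed at 16 µM and killing the other at 31 µM before any chitin rearrangement occurs.

The next experiment should use twofold series of about 0.1 to 51 µM for the analogue and 2 to 256 µM for the less hydrophobic peptide, in the actual imaging vessels, with RPMI, 3,000 cells per millilitre and a 24-hour growth readout. Each peptide should then be imaged at its own concentration that clearly slows growth while still permitting it.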